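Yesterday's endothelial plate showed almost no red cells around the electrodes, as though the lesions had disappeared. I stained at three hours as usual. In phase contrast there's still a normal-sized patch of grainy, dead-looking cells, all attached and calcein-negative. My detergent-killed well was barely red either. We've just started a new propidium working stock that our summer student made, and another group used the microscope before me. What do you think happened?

The new propidium stock is probably too dilute, with altered microscope settings the runner-up. Your detergent control failed too, and the calcein-negative patch says the ablation worked.

1. Check the red filter, lamp power and exposure against an older image's settings, ideally using a known red fluorescent slide.
2. Stain two detergent-killed wells, one with the new stock and one with old or borrowed propidium, and image them identically. If only the new one is dim, remake it. If both are dim, try another microscope.
3. Go through the dilution with your student. A typical final concentration is 1 to 5 µg/mL, or 1:1,000 to 1:200 from 1 mg/mL.

Yesterday's lesions can still be measured from the calcein-negative area, provided you measure comparison plates the same way.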